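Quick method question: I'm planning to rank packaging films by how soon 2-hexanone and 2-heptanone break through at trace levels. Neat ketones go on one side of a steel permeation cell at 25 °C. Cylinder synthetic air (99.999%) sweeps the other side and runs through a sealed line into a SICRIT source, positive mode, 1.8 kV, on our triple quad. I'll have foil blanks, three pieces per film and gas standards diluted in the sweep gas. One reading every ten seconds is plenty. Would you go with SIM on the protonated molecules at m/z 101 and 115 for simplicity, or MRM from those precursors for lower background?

Both options assume that the source reliably turns your ketones into m/z 101 and 115, so I would look first at the gas feeding it. A SICRIT discharge protonates largely through hydronium and its water clusters. In an open laboratory, room air supplies that water, but you have dry cylinder air and a sealed line. With only trace moisture, charge transfer, NO+ adduct formation and oxidation can compete, leaving the protonated molecules weak or variable. MRM cannot recover a precursor that was never made.

Would your standards correct for that? They share the sweep gas, but they have not passed over a polymer. A freshly mounted film can release absorbed water, with polyamide or EVOH giving off much more than polyethylene, while foil gives off almost none. Against such a dry background, that contribution could change ionisation efficiency, both between films and as each one dries. Since breakthrough is the moment a signal crosses a threshold, a wetter film could seem to fail sooner simply because you detect the ketone better. Foil blanks would miss this, and three pieces would reproduce it. I cannot tell you how large the effect would be, but it could reorder close competitors.

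The remaining concerns are smaller. Temperature is fixed, the foil will expose leaks around the seal, and delay in the line is common to all films. Neat ketones may swell some polymers, but that is part of the challenge you have chosen. Films can also release volatiles at the same nominal masses, and with no chromatography SIM would count them as breakthrough. Fragmentation helps reject those, and ten seconds leaves ample dwell time.

Use MRM, with a steady humidified make-up flow added between the cell and the source, so that added water swamps the films' contribution without wetting them. Run standards and blanks through that same arrangement. Before choosing transitions, take one full scan of the humidified standard. If 101 and 115 dominate, optimise on them and proceed; otherwise, adjust humidity and discharge voltage until they do.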